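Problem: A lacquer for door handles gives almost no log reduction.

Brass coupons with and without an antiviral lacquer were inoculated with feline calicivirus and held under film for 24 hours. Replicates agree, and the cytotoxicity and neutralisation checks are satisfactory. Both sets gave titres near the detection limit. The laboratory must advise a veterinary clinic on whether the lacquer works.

The unlacquered brass has almost no virus left on it. Copper alloys can inactivate viruses themselves, and a depleted reference leaves no room for a coating to show an effect. Whenever the reference loses well over 1 log or approaches the detection limit, proceed as follows.

1. Check the incubated controls against the minimum recovery required by ISO 21702.

2. Repeat with at least three empty sterile plastic dishes alongside the coupons, using identical inoculum, film, incubation and recovery. This is the essential addition, although the standard does not require it. Also recover bare coupons immediately after inoculation.

3. Calculate mean log₁₀ titres per cm² for immediate recovery (U₀) and for incubated plastic (P), bare brass (U) and lacquered brass (C). Report background decay as U₀ − P, substrate activity as P − U, the coated article's activity as P − C and the standard reduction as U − C.

4. Compare the controls. If U is near P and comfortably detectable, the standard reduction suffices. If both have collapsed, shorten the exposure. If U is far below P, suspect the brass.

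5. For active brass, place 75 µL of virus on bare and lacquered 2.5 cm squares and on plastic. Leave them uncovered in a safety cabinet until dry, about three hours, then recover and titrate. Attribute U − C to the lacquer only if U stays near P. Brass may remain active even during drying, in which case the lacquer's own contribution is unresolved.

6. Mark P − C as a departure from the standard, noting that exposed metal may contribute to it. Lower recovery can reflect retained virus as well as inactivation, and a lacquered handle can be active yet perform worse than bare brass.

Support for this approach comes from a single steel filter material, so verify the controls for every combination of virus, substrate and exposure.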